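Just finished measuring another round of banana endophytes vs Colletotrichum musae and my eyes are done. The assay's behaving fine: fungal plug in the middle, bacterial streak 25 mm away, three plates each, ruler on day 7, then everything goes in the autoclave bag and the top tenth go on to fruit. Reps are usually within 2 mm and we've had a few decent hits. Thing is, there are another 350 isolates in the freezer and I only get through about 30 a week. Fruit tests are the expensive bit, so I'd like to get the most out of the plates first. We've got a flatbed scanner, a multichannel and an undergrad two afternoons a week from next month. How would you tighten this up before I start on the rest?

I'd add an unreplicated first pass, since your reps agree so well, and a regrowth test, since zones don't show killing.

1. Grow the isolates in 96-well plates with the multichannel, keeping glycerol copies.
2. Spot four per plate, 25 mm from the plug. That's about 90 plates, or your current workload for one week, though I'd spread it over three. Include a known hit, an inactive isolate and fungus-only controls in each batch, and retest swarmers alone.
3. Have the undergrad scan on day 7 and measure in ImageJ. First check that a dozen previously tested isolates rank similarly.
4. Before autoclaving, keep plates another week to see which zones hold, then replate mycelium facing every isolate, plus controls. No regrowth suggests killing, unless bacteria carried over.
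5. Confirm about 50 killers and strong inhibitors in triplicate on two C. musae strains, as killing can be strain-specific. Drop duplicates and likely human pathogens.

Take both types to fruit, as killers may not protect better. Give a few zoneless isolates a fruit test too, since plates miss good competitors.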